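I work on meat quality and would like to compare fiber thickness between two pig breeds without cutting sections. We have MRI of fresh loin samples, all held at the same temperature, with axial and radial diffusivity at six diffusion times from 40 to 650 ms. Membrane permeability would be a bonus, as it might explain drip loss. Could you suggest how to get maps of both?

Begin with free permeable barrier fits to each loin's averaged radial diffusivity. Express the fitted free diffusivity, D0, as a fraction of mean axial diffusivity above 50 ms. Pork may depart from the roughly 0.9 of living human legs. Map with D0 fixed at your pooled fraction times each sample's axial mean, bracketing membrane time τ around the whole-loin results. Unscaled axial diffusivity probably overstates D0, shrinking diameters and inflating permeability. Check your histograms against random parameter draws, which also resemble real muscle. Compare breeds on diameter only, since permeability would mainly reflect your settings and cannot explain drip loss.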